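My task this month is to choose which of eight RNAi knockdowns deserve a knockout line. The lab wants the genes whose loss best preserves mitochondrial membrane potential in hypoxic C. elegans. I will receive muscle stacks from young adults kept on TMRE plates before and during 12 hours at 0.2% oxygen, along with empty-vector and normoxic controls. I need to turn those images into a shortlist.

Ranking by total brightness could select the wrong genes. This exposure produces TMRE-stained puncta even in wild type, and in muscle nearly all coincide with mitochondrial protein aggregates. Some resistant mutants have few or none, so their abundance might vary among my knockdowns too.

I'll count them blind in every group and tabulate the counts separately. If they are rare everywhere, the ordinary ranking stands. Otherwise, I'll rank with and without them, using identical detection settings.

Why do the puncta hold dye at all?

Nobody knows. TMRE may bind aggregated material regardless of potential, or the puncta may be mitochondrial structures that remain polarized. Their overlap with aggregates fits either explanation, so I can't assume that the ranking without them is better.

If the shortlist changes, I'll treat hypoxic animals with FCCP and verify that ordinary mitochondrial staining collapses. Persisting puncta would justify trying exclusion, while vanishing ones may carry real signal. Without persistence, I'll report both rankings, mark the disputed genes as unresolved, and recommend those that qualify both ways.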